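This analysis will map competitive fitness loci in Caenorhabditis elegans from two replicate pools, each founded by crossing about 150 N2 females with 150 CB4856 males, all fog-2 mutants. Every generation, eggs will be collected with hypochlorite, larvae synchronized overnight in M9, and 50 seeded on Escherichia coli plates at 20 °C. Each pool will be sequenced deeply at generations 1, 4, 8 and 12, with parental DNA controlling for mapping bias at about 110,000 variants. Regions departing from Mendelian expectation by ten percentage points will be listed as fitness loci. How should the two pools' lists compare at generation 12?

Both lists should be long, but they will agree little better than chance, and most entries will not be fitness loci.

Carrying forward only 50 larvae makes drift large. Even if all 50 breed, the standard deviation of an allele starting at 0.5 will be roughly √[0.25 × (1 − 0.99¹²)], or 17 percentage points, by generation 12. Over half the neutral genome should therefore cross the ten-point threshold in each pool, in broad linked blocks. Roughly 30% will appear on both lists, and half of that will have moved in opposite directions. Deep sequencing and parental controls cannot remove these shifts, because the frequencies really have changed.

A strongly selected region may move the same way in both pools, but so will roughly 15% of the neutral genome, so agreement alone will not identify it. We should therefore seed thousands of larvae per generation, add replicate pools, and test trajectories against simulated drift. An effective size of 2,000 would reduce the scatter to about three points.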